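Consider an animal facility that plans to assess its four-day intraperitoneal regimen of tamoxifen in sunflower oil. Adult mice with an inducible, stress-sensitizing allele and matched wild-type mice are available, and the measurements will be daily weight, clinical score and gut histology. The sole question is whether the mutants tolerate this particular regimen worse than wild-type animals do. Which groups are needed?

Identically injected mutants and wild-type mice are sufficient. Such controls fall short when illness is attributed to a mutation alone. Adult mice switched body-wide to Mdm2 I438K, for example, suffer severe gut injury after intraperitoneal induction but escape it after subcutaneous induction.

Here, however, the question concerns mutation and regimen together, so a second route is unnecessary. Inject both groups on the same schedule, score and weigh them daily within humane endpoints, and compare histology at a matched time. State any difference as a difference in tolerance of this intraperitoneal regimen.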